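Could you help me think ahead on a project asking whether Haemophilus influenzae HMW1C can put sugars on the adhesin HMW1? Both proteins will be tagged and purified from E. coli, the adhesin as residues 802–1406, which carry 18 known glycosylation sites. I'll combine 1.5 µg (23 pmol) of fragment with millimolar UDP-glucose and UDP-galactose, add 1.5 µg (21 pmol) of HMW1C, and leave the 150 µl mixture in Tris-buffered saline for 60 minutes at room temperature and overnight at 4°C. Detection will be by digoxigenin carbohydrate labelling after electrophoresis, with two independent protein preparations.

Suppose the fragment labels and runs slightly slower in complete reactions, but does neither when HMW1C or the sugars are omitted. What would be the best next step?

Labelling and slower migration that both require HMW1C and nucleotide sugars point to covalent glycosylation. One concern is the nearly equimolar enzyme, which could make a slow reaction look convincing overnight. That matters for catalytic efficiency, but the question is whether transfer occurs at all. Moreover, 23 pmol of fragment offers roughly 400 pmol of known sites, about twenty per enzyme. Each hexose adds only 162 Da to a protein of about 65 kDa, so a visible shift suggests several additions. Enzyme dose therefore does not undermine the reading.

The two proteins are also similar in size, roughly 71 and 65 kDa, so sugar on HMW1C could contribute to a nearby signal. That would not explain the fragment's own shift, however, and peptide identification would distinguish them.

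The best next step is to excise the shifted band and analyse its digest by LC-MS/MS alongside fragment from the no-enzyme reaction. The search should allow 162 and 324 Da additions on asparagines, particularly in Asn-X-Ser/Thr motifs, and compare the positions with the 18 known sites. This would directly confirm transfer and show whether it matches the native pattern. Because glucose and galactose have identical masses, reactions with each donor separately should follow, with enzyme titration left for later kinetic work.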